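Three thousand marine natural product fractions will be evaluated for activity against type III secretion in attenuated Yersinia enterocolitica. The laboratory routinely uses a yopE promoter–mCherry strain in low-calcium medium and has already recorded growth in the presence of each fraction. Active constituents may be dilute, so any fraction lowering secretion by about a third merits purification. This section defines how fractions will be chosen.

Selection will rest on a nitrocefin assay of exported YopM–β-lactamase for every fraction. Filtering by mCherry first could discard the desired fractions even at permissive cutoffs, since feedback onto the promoter appears to require approximately 70% inhibition. That estimate is tentative and will be checked against gels using a titrated partial inhibitor.

Supernatant signals will be corrected for density and scaled from vehicle (0% inhibition) to a secretion-null mutant (100%). Fractions reproducibly reaching about 30% will qualify irrespective of fluorescence, once toxicity and β-lactamase inhibition are excluded and gels confirm the effect.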